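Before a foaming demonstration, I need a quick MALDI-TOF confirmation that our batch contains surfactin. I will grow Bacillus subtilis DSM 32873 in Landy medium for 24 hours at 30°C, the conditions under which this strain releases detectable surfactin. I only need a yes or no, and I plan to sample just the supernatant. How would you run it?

Supernatant peaks arise when cells both make a compound and release it. Broth alone can mislead when a strain is chosen purely for its genes, or when the target is pumilacidin, which is seen mainly in surface extracts. Surfactin appears in both fractions, and your exact strain releases it under your chosen conditions. Centrifuge the 24-hour sample, spot the liquid with cyano-hydroxycinnamic acid, acquire m/z 400–3500 in positive reflector mode and verify surfactin by fragmentation. Go ahead with the supernatant alone.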